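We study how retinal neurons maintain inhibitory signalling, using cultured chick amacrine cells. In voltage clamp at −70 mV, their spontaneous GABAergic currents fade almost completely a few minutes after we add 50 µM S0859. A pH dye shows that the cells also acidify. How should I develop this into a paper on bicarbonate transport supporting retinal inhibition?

First find out whether the receptors still respond. That dose of S0859 can eliminate postsynaptic GABA-A currents while leaving glutamatergic ones working, and acidification may simply accompany the block. The evidence is narrow and hippocampal, so test your amacrine cells directly. Evoke isoguvacine currents across several voltages in tetrodotoxin, with pipette chloride defined and pH strongly buffered. Compare slope conductance before and during treatment against vehicle. A fall points to receptor inhibition. Build the paper around transport only if knockdown, or another manipulation that preserves this conductance, reproduces your effect.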